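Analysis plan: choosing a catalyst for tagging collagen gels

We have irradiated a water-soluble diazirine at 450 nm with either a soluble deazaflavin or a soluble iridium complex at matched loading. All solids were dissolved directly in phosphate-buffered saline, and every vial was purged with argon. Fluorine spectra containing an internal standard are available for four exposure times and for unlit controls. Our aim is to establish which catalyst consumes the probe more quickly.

A hurried report might wrongly excuse any lag by deazaflavin as solvent damage. That explanation belongs to media rich in DMSO, which the lit catalyst converts to dimethyl sulfone at the cost of faster decomposition. Our reagents went straight into buffer, so no DMSO is present and the ordinary comparison stands.

We will divide each diazirine integral by the standard integral to obtain R, take R₀ from the unlit control, and report 100 × (1 − R/R₀) as percentage conversion. The catalyst with higher conversion before the curves level off will rank first.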